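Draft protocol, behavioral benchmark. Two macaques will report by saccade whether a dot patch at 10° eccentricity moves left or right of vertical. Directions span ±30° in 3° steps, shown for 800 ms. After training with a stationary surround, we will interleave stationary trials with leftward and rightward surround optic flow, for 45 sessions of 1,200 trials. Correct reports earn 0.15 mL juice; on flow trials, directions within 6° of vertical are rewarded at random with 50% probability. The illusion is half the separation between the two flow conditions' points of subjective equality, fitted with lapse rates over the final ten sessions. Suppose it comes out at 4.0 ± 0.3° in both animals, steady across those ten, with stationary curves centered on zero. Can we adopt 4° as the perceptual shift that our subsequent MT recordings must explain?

Precision is not what worries me, since 4° is more than ten times its uncertainty. A fixed side bias cancels when you take the separation between flow conditions, and fitting lapses handles occasional guessing. What remains is whether the choices still report perception after so much rewarded practice.

Random reward protects directions out to 6°, and a 4° shift sits inside that window. But that reassures me only if the shift was 4° to begin with, which is what you are trying to establish. From 9° outward, you reward the physical direction. Assume a psychometric standard deviation of 3°. With a true illusion of 8°, an animal would miss about 37% of trials at the 9° direction opposing the illusion, and 9% at 12°. By learning a flow-dependent criterion that reduced its measured shift to 4°, it would cut those errors to about 5% and under 1%, with little left to gain. So a plateau near 4° could come from a real 4° illusion or from a much larger one that has been partly compensated.

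Is the incentive big enough? Spread over 21 equally frequent directions, that gain is only about two extra rewards per hundred flow trials, so learning might be slow. But you allow 35 sessions, or 42,000 trials, before measuring, and the surround plainly signals which correction to apply. Stability over the last ten sessions cannot exclude learning that has already finished. Both animals share the reward schedule, so their agreement does not exclude it either, and the stationary curves would stay centered under a correction tied to flow.

I am confident that these results alone would not justify making 4° the target for MT, although compensation is only a risk. Hold off and fit the shift session by session from the first exposure to flow, which needs no new data. Adopt 4° if it was there from the outset. If it declined toward 4°, use the earliest sessions as your benchmark, treating even that as a possible underestimate.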